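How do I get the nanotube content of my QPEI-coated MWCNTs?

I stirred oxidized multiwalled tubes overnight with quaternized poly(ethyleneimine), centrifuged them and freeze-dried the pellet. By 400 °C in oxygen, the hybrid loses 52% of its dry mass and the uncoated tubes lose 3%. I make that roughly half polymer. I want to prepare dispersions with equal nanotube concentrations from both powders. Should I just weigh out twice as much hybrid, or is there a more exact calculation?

Best answer: Hold off on weighing, because some of that 52% may be nanotubes. Oxidized tubes wrapped in this sort of polymer appear to combust along with it, even at temperatures they tolerate when bare. Your 3% blank says nothing about that, and adding a polymer-only run would not help either. The true polymer fraction could be just a half or a third of your estimate, in which case your hybrid dispersion would contain considerably more tubes than intended.

Nitrogen tracks the polymer regardless of when the carbon burns, so measure that.

First, wash the pellet until free QPEI and any nitrogen-bearing solvents or reagents are gone, and dry it well. Keep the supernatant and washings.

Next, send three samples for CHN analysis in replicate: the hybrid, your original oxidized tubes and your actual QPEI. Ordinary PEI is no substitute, because the added groups and counterions change its nitrogen content. Make sure the difference between hybrid and tubes stands well clear of the noise.

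Then put the nitrogen mass percentages into this equation:

QPEI wt% = 100 × (N_hybrid − N_bare)/(N_QPEI − N_bare)

Subtract the answer from 100 to get the tube percentage. If QPEI came to 25%, for instance, you would need 13.3 mg of hybrid to supply 10 mg of tubes.

Finally, cross-check. If 52% is far above the QPEI content plus the small loss expected from bare tubes, early burning is the likely explanation. You can also measure the QPEI left in your liquids and see whether the missing amount matches. That is worthwhile because the equation treats bound and free QPEI as identical in composition.

The burning explanation rests on indirect evidence from a few similar coatings, so no universal conversion factor exists. If TGA is all you can get, quote the loss without claiming a composition.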